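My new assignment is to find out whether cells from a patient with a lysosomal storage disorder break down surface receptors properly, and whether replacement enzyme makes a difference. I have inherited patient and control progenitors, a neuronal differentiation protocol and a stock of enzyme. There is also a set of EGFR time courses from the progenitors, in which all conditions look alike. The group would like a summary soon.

Those curves speak for one receptor at one stage. Patient neurons might clear EGFR yet fail to clear the raft-dependent coxsackievirus and adenovirus receptor (CAR), a fault that progenitors can lack and enzyme can repair. I therefore need control, patient and treated patient neurons, with each receptor stimulated by its own ligand. Once controls show clear loss, I will compare actin-normalized percent remaining, receptor by receptor. If only one persists, the defect is cargo-selective. Little evidence says how widespread this is, so I must look before calling degradation intact or the enzyme ineffective.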